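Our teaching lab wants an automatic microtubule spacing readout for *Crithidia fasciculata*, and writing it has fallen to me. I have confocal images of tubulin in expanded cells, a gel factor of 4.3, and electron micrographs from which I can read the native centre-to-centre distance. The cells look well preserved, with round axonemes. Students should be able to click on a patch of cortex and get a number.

I could hard-code native spacing times 4.3, but then the program might report noise from a window that misses the stripes. In *T. brucei*, the corset period is around 300 nm, apparently sixfold expanded, although the gel, cell length and round axonemes point to about 4.7. My healthy-looking axonemes thus settle nothing about the cortex. I can't borrow sixfold either, as its basis is narrow and the size and direction of any mismatch here are unknown.

I'll start by hand with about ten patches lying flat near the coverslip, averaging only the cortical planes. In their 2D Fourier transforms, I'll look perpendicular to the microtubules over 0.8–2 times my predicted period and convert the strongest band's edges using 1/frequency. Transforming that band back should return the stripes, while the leftover frequencies should show few.

The students' window will sit on my measured mean and include the patch-to-patch range. I'll display period, period divided by native spacing, and gel factor separately. Unresolved bundles must be skipped, and a protocol change means measuring again.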